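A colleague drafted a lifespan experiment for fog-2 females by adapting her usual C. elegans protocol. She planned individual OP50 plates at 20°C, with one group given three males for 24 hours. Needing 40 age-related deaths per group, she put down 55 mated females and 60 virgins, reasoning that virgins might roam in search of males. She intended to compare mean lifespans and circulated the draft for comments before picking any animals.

The draft is likely to deliver only about 25 usable deaths per group. Roaming virgins rarely end up dried on the wall, whereas vulval rupture can claim over half of them. Brief mating nearly abolishes rupture, but a day's supply of sperm is enough for about half the mothers to die from internal hatching.

She should assume 40–45% retention in both groups. Dividing 40 by 0.40 gives 100 virgins and 100 successfully mated females, with further pairings to cover failures. Because these rates have limited support and are not seen consistently across laboratories, she should check them in a pilot lasting the animals' entire lives. She should define rupture beforehand as intestinal extrusion through the vulva and note when and why each animal is lost.

Her comparison of means also needs qualifying, since it describes only females that escaped two different hazards. She should show exclusions by cause and group, then repeat the analysis with rupture and hatching scored as deaths. Simply censoring them may be biased too.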